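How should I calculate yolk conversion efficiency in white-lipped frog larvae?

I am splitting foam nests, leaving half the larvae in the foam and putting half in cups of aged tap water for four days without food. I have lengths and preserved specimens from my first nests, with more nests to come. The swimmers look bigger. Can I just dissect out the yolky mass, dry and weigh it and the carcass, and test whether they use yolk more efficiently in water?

That calculation could credit yolk with growth that came from eating. Larvae given no food can still swallow biofilm, microbes and debris, filling their guts and passing feces within two days while their nestmates remain full of yolk. Digested material builds tissue, and undigested material adds weight. If these supply a fraction f of the measured gain, efficiency is inflated by 1/(1 − f). A share of one fifth would put your estimate 25% too high.

Here is what I would do, with the second step mattering most.

1. Preserve larvae from each new nest when you divide it, then from both treatments at matching ages. Include the first day, because visible yolk may be gone by the second.

2. Photograph every larva belly up under a dissecting microscope, opening those you cannot see into. Give separate scores for yolk, foreign material in the gut and feces, checking the vent tube. The larvae from the foam are your reference.

3. Find when foreign material first appears, and confine yolk conversion claims to earlier samples. If that leaves too little time, try rinsing the larvae, filtering the water and replacing cups often, then inspect the guts again.

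4. For each nest and treatment, divide dry tissue gained by dry yolk lost. Keep gut contents out of both weights. Your "yolky mass" could contain debris, since yolk can sit inside the gut coils. Cleaning out the gut will not undo growth from earlier meals.

5. Check whether the swimmers pull ahead before foreign material shows up. If they do so only afterward, or your specimens cannot be scored, report greater growth in water, with yolk use and incidental feeding both as possible causes.

These are precautions based on qualitative evidence from well-developed larvae of one species. Your dissections can show that larvae swallowed something, but not how much growth it caused.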